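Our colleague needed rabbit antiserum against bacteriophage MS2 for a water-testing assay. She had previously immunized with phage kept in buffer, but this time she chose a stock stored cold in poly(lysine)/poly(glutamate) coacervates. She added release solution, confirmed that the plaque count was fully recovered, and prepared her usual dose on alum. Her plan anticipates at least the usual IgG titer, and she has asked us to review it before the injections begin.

The plan should anticipate a weaker antiserum. Plaques show that the phage can infect bacteria, which says little about how well a rabbit will respond to its capsid. Both polypeptides remain in her preparation, where they may shield epitopes or compete with phage for alum. She should count them as likely interference and assume no adjuvant bonus. This is a cautious extension from sparse parvovirus evidence, so it needs checking with MS2.

If she only needs antiserum, the simplest course is to use never-encapsulated phage. Otherwise, she should first compare how her existing antiserum binds released and free phage in solution at equal capsid concentration. Weaker binding would suggest masking. She should then spin down each alum formulation and calculate the bound fraction as 1 − (supernatant antigen / total antigen), including a tube without alum because leftover droplets also pellet.

A dose-matched pilot against free phage should decide the matter, with IgG titrated on native MS2. Removing the polypeptides before adding alum might help, but that remedy is untested and needs its own antibody readout.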